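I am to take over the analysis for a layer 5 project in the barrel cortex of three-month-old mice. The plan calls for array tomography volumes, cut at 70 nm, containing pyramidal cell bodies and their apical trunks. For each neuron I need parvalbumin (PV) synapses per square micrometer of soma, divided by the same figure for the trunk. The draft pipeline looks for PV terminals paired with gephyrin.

Each count will come from two things: the synapses on the membrane, and the fraction that stain for everything I demand. For gephyrin in this tissue, that fraction is roughly nine tenths on dendrites and only two thirds to four fifths on somata. If a cell's true density ratio were 2, the draft would return about 1.5 to 1.8. Imaging more neurons would just tighten the error bars around a low answer.

So the pairing rule has to go. I'll call something a PV synapse when the terminal holds GAD, VGAT and synapsin through two or more consecutive sections and directly abuts GABA-A receptor α1 in one.

I can't take α1's evenness on trust either. Blind to both postsynaptic stains, I'll mark around 100 PV/VGAT contacts on layer 5 somata and as many on trunks. Then I'll see what each stain misses in each place, using displaced channels to gauge coincidence.

I'll rewrite the classifier before running any volumes, and give gephyrin its own column with no power to exclude a synapse.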